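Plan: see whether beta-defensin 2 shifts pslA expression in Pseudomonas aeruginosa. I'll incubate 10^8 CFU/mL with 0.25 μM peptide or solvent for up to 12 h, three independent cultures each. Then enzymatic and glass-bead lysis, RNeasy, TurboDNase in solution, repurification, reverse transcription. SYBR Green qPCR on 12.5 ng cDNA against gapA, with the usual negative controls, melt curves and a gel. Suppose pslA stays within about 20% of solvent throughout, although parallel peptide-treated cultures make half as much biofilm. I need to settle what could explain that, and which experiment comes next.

Let's start with what SYBR Green sees: any amplified pslA sequence, whether from RNA or DNA. Could leftover genomic DNA flatten a real change? To make a twofold drop look like 20%, it would have to supply roughly 60% of the control signal. That is unlikely after RNeasy, in-solution DNase and repurification. Melt curves wouldn't reveal it, but our no-RT controls would, and a five-cycle gap means only about 3%.

Could gapA fall in step with pslA? That would require a matching change throughout the time course, and steady raw gapA Cq values at equal input would argue against it.

Now suppose the peptide never affects pslA transcription. We could still get exactly this result, because biofilm also depends on attachment, polysaccharide synthesis, export and retention. Substantial killing is unlikely at 0.25 μM against so many cells, but a cationic peptide could alter their surfaces.

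We should therefore accept that average pslA transcript abundance is essentially unchanged, and favour an effect on the envelope, adhesion or matrix assembly. Next, we measure cell-associated and released Psl with an antibody or lectin, normalised to viable counts, alongside early attachment. Less total Psl suggests reduced production downstream of the transcript, more released Psl suggests poor retention, and normal Psl with poor attachment points to other surface components.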